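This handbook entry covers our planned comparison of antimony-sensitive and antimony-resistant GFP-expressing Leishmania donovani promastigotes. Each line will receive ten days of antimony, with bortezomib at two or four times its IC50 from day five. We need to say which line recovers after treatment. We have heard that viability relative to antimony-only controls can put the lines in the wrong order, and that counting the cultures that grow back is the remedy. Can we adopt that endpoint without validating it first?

Yes. Regrowth measures recovery directly. On this schedule, the arrested sensitive line keeps near-control viability, yet most of its cultures fail to regrow within three weeks. The resistant line shows almost no viable cells and still regrows reliably.

1. Start several independent cultures for each line and dose, with antimony-only controls. Recovery is a fraction of cultures, so repeated samples from one flask cannot supply it.

2. On day ten, score dye exclusion and GFP, and record viable cells per millilitre beside each ratio. Unequal denominators probably account for some of the reversal, since the resistant control resumes dividing while the sensitive control stays arrested. Absolute counts show that difference, although they may not forecast recovery.

3. Wash at 1800 × g for 10 minutes and resuspend in drug-free growth medium at 26 °C. Include cultures that look empty, because a few dividing cells can repopulate a flask.

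4. Inspect weekly for motile promastigotes. On day 21 after washing, divide the number of regrown cultures by the number washed, separately for each line and dose. This is the main result.

5. Keep negative flasks for six to eight weeks, and record them as showing no regrowth by the last inspection day. Even antimony alone can be followed by a five-week wait.

6. If you need to distinguish delay from lasting failure, count viable cells in treated and control samples, wash thoroughly and plate a limiting dilution. Score weekly for six to eight weeks and compare regrowth per cell counted as viable. The sensitive survivors could be incapable of division or just slow to restart, possibly held back by leftover bortezomib.

Adopt the regrown fraction by a stated day as the endpoint now, and keep the stain as a description of the cells at washout.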